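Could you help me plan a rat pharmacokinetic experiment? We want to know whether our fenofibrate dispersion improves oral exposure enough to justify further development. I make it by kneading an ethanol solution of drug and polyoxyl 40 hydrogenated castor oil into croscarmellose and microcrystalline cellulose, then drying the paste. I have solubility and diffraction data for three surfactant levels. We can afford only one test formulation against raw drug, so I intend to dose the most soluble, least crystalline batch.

Settle the manufacturing order before committing animals. Your chosen batch could still release slowly, because neither measurement establishes dissolution rate. All three were dried with cellulose, which may help or hinder, and a poor process could make you abandon a useful formulation.

1. Make a candidate that meets the cellulose only when dry. Per part of drug, use 0.25–0.75 parts of your surfactant in minimal ethanol and about 2.5 parts croscarmellose. Knead, dry at 40 °C for a day, sieve to roughly 0.3–0.85 mm, and then add cellulose for flow.
2. Run triplicate dissolution on that candidate, a dry blend, and the same composition made your current way, with matching sieve cuts. This check matters because experience differs across labs and the recipe is supported only for ezetimibe.
3. Select the route, and then the surfactant level, from early release.
4. Dose the winner against raw drug, sampling densely around the expected peak and long enough to estimate total exposure. Plan for a smaller gain than dissolution suggests, particularly in total exposure.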